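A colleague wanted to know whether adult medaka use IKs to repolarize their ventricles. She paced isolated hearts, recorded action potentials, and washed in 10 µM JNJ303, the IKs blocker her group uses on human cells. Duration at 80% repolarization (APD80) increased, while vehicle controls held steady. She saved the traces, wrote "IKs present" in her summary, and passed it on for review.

The conclusion is premature, because a blocker's potency may not carry across species. JNJ303 barely inhibits the zebrafish IKs channel, yet still prolongs zebrafish action potentials, probably through another target. Medaka may differ, so she needs to check. She should calculate APD80 − APD25 for each heart, since IKs block should lengthen this late phase. She should then add JNJ303 during stable IKr block with E4031, where an IKs effect should grow. If both checks pass, she should confirm block of expressed medaka channels. Meanwhile, her summary should report only prolongation.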